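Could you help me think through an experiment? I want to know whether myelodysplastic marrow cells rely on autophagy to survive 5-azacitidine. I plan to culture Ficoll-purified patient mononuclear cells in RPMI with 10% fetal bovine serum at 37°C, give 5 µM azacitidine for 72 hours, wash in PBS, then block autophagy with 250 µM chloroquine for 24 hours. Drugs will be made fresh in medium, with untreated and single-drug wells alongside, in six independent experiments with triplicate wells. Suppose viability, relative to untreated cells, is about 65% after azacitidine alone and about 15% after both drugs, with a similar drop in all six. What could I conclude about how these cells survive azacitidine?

Let's put the numbers up. Azacitidine leaves 65% and the combination leaves 15%. If chloroquine alone leaves about 23%, independent killing explains everything, because 0.65 times 0.23 is about 0.15. So we need the chloroquine-only result first.

Could it be that toxic? Autophagy is usually blocked with roughly 10 to 50 µM, and we are giving fragile primary cells 250 µM for a day. Chloroquine accumulates in lysosomes, and at this dose it can permeabilise them and injure mitochondria, killing cells whether or not they need autophagy. That could readily account for the whole drop, and it would recur in all six experiments.

What if our single-drug wells show more than independent killing? We would have an interaction, but azacitidine-damaged cells might simply tolerate lysosomal injury less well.

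We can conclude that high-dose chloroquine kills most of the cells surviving azacitidine, but not that they survive through autophagy. General toxicity is the likelier explanation. Let's find the lowest dose that blocks LC3-II turnover, check whether azacitidine raises autophagic flux, and see whether a VPS34 inhibitor or ATG7 knockdown also sensitises the cells, scoring death in the CD34-positive or myeloid fraction.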